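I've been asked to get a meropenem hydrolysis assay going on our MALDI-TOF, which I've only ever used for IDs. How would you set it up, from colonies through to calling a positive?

I'd incubate cells with meropenem and look for loss of intact drug in the supernatant.

1. Create a separate positive ion method covering roughly m/z 300 to 600. Calibrate with small molecule standards, since your ID calibration won't cover this range.
2. Prepare fresh 0.1 mM meropenem in 20 mM Tris-HCl, pH 7, with 0.01% SDS.
3. Pellet 1 mL of a 3 McFarland suspension of overnight colonies and resuspend in 50 µL of this solution. Include a KPC producer, E. coli ATCC 25922 and drug alone.
4. Incubate for two hours at 35 °C, then spin for two minutes at full speed.
5. Dry 1 µL of supernatant in duplicate and overlay with DHB matrix (10 mg/mL in 50% ethanol). Your usual HCCA can work, but its 379 peak crowds one product.
6. Look for intact meropenem at 384, 406 and 428, and decarboxylated products at 358 and 380. Hydrolysed forms at 402 and 424 are less dependable.

Call a positive when intact peaks disappear and products appear, provided both negative controls retain the drug. Repeat partial results at four hours. With cells this dense, weak hydrolysis by an overproduced chromosomal beta-lactamase might also read as positive, so check unexpected results against carbapenem MICs and carbapenemase PCR, and sequence if they disagree.

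Validate with about 30 characterised isolates, including OXA-48 producers, which are the easiest to miss. Adding 50 mM ammonium bicarbonate helps with those. Put a few chromosomal beta-lactamase hyperproducers among the negatives. Spend your first session on drug and matrix alone, adjusting laser power until 384 is clear.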